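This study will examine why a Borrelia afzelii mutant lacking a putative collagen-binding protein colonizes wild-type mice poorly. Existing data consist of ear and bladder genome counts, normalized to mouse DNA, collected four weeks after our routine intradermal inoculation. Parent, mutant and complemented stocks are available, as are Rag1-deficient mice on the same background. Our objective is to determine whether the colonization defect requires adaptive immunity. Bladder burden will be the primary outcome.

**Dose selection.** We will first compare parent and mutant in Rag1-deficient mice at the routine inoculum and one tenth of it. The routine inoculum alone could let an impaired strain reach parental burdens, falsely implicating immunity. Because precedent is slight, our pilot will determine the working dose. It must separate the strains while giving reliable, readily quantified parental infection. All doses will be reported, even if none qualifies.

**Confirmation.** Ten new mice per strain and host will receive that dose, with the complement included.

**Estimation.** We will model log10 burden using strain, host and their interaction, which estimates the immune contribution at that dose. Gaps involving undetected mutant will be labeled lower bounds.

**Timing.** Additional wild-type mice will supply day-three inoculation-site samples. Negative terminal serology will suggest that infection never established.

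**Interpretation.** A complementable deficit in Rag1-deficient mice will establish a contribution independent of adaptive immunity, without ruling out evasion. We will favor immune dependence only if equivalence extends to doses near the parent's infectious threshold and the wild-type deficit coincides with adaptive responses.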